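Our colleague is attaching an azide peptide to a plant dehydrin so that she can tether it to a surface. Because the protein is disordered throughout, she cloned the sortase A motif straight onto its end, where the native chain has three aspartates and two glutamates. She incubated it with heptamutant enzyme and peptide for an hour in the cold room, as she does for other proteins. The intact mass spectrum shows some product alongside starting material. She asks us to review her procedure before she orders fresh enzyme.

The junction deserves attention before the enzyme does. Disorder makes a motif accessible, but a run of acidic residues right before it can still leave ligation slow and incomplete. The run may hinder the motif's leucine from entering the enzyme's hydrophobic pocket. A short, cold incubation adds to the difficulty. We recommend these steps.

1. Read the five or so residues preceding the motif. All five are acidic here, which justifies a spacer.
2. Reclone with one glycine between those residues and the motif, and preserve the customary glycine on the motif's far side. This is the most important change, and it should allow about nine-tenths conversion or more in some four hours. If the dehydrin degrades over that period, use a ten-residue glycine-serine spacer, which may need only half an hour.
3. Set up a pilot at room temperature. Reasonable starting conditions are 50 µM protein and 10 µM heptamutant sortase at pH 6.8 with 50 mM NaCl. Withdraw a sample every 30 minutes for four hours.
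4. Use the azide peptide in that pilot, at the concentration planned for the full batch. The times above assume 10 mM triglycine, and a scarcer partner may give a slower reaction or a lower yield.
5. Deconvolute each intact spectrum and compute conversion as P / (P + S + H), using the areas of product, substrate and hydrolyzed protein. Assign solvent adducts, such as acetonitrile at +41 Da, to their parent species. End the reaction once product stops rising.
6. Compare the conjugate with native dehydrin by spectroscopy or an enzyme protection assay, since even a small addition is not guaranteed to preserve function.

Support for this advice is limited to one acidic stretch, one enzyme variant and one buffer. Charge is not proven to be the cause, and nobody knows how many acidic residues it takes. Running her old construct beside the new one will show whether the spacer helps here.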